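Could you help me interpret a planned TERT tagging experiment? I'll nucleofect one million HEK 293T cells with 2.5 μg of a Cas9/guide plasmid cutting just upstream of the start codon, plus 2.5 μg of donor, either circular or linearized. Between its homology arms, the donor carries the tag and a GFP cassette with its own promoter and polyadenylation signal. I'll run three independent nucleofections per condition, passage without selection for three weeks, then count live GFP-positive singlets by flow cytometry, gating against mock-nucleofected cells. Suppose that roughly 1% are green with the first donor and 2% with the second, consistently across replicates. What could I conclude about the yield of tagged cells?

Let's start with what makes a cell green. Our GFP has its own promoter and polyadenylation signal, so it can work almost anywhere it lands. We are counting retained, active cassettes, whether or not TERT was tagged.

Now we ask what linearizing does besides presenting a repair template. It supplies free DNA ends, which end joining can concatenate and insert at unrelated breaks, or at the Cas9 cut in the wrong arrangement. To explain our entire difference, that need only produce one extra green cell per hundred. With micrograms of donor in 293T cells, this is quite plausible. The circular donor can integrate randomly too, so even our 1% is not a clean baseline.

What about the three weeks of passaging? Roughly twenty divisions should dilute ordinary free plasmid to insignificance. However, 293T cells make large T antigen, so we should check for an SV40 origin, often included within an SV40 promoter, which could prolong circular donor persistence. Mock cells set our autofluorescence gate but control for neither route.

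So we can conclude that the linearized donor gives about twice as many persistently green cells. We cannot conclude that 1% and 2% are tagged, or that linearization improves tagging at all. We should run each donor with a non-targeting guide to estimate cut-independent fluorescence, then sort green cells and genotype clones across both junctions, using primers outside the homology arms and sequencing the products. Our yield is the green fraction multiplied by the fraction correctly edited, determined separately for each donor.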